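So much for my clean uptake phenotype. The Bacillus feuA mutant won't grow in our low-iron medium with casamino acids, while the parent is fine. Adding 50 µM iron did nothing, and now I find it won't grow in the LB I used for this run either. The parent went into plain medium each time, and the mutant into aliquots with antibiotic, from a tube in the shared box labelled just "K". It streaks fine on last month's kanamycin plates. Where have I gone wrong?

The "K" tube is the likely culprit. Only the mutant received it, and a feuA mutant should grow in LB, so these runs don't yet tell you anything about iron uptake.

- The dose may be too high. Bacillus subtilis is usually selected at 5 to 10 µg/mL kanamycin, and a shared stock diluted to the E. coli dose of 50 µg/mL can inhibit even a resistant strain. Check what your plates contain.
- The tube may hold something else or have been made incorrectly. Replace it with your own labelled stock.
- Less likely, the mutant inoculum was in poor condition, which a fresh colony will fix.

To tell these apart overnight, inoculate both strains from fresh colonies into plain LB, LB with "K" as before, and LB with fresh kanamycin at the plate concentration. If the mutant fails only with "K", you have your answer. If it fails with both, titrate the kanamycin down. If it fails in plain LB too, return to the freezer stock and verify it by PCR.

Then repeat the experiment without antibiotic for either strain, since a chromosomal replacement is stable without selection. Your phenotype may still be real: look for poor growth in low iron that added iron rescues. If both strains grow well, titrate dipyridyl or EDDHA, and remember that 168 derivatives make little or no bacillibactin, so you may need to supply it.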